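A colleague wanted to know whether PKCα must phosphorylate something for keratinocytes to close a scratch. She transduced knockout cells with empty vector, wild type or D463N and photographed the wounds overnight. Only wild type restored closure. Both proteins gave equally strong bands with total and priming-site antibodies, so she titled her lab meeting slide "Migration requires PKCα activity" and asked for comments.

A kinase can be expressed, folded and primed while lacking more than catalysis. D463N binds ATP over 1,000-fold more weakly than wild type and departs from it in cells. D463H is just as inactive, but loses only about 100-fold in affinity and copies or exaggerates wild-type behavior. Her open wounds could therefore reflect either missing activity or altered conformation, and the slide should read "D463N did not restore migration."

The most useful change is to repeat the scratches with D463H added, at matched protein levels. She should also measure ATP and ADP affinities by titration and favor the mutant whose turnover and detergent partitioning after PMA resemble wild type. The cellular evidence comes largely from one overexpressing glioma line, and other labs report mixed results, so she needs these checks for her keratinocytes.

Closure with D463H would make catalysis dispensable here, although overshooting wild type at endogenous expression would suggest a bypass. Failure of both, with one regulated normally, would support her title. Acute inhibition could corroborate that, though ATP-competitive inhibitors alter conformation too.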